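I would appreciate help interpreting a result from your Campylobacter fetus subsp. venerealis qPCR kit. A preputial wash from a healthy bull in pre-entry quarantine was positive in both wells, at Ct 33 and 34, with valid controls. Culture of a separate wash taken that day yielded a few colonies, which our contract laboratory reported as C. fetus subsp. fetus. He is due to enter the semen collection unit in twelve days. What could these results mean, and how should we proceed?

Treat him as a suspected venerealis carrier and keep him isolated. The likeliest explanation is one organism given two names, because subsp. fetus is usually identified by growth on 1% glycine, and venerealis, including biovar intermedius, can tolerate 1.1%. Alternatively, the PCR target occasionally occurs in subsp. fetus or other campylobacters, or he could carry both subspecies.

Ask the laboratory today to preserve the colonies, test each by our qPCR and a C. fetus species PCR, and arrange urgent genome sequencing. Colonies positive in both support one organism, with sequencing deciding the subspecies. Kit-negative colonies suggest a second organism or a contaminated wash. If only 1% glycine was used and sequencing will be slow, request several concentrations with genetically typed controls. Only growth above 1.1% supports subsp. fetus, and even that is presumptive.

Notify the center veterinarian and plan to postpone entry, since even subsp. fetus may affect eligibility. Take three weekly washes for PCR and culture before any antibiotics. If confirmed, agree on exclusion or treatment and retesting with your veterinary authority.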